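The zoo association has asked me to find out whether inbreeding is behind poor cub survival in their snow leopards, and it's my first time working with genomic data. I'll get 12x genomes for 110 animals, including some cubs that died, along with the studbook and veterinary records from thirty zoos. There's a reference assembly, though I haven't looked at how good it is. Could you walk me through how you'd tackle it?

I'd measure inbreeding from runs of homozygosity (ROH), for which 12x is ample, and test whether it predicts survival.

1. Start with the studbook, which has more cubs and may offer more power. Calculate pedigree inbreeding and define survival beforehand, say to 30 days.

2. Check the assembly. Aim for BUSCO completeness around 95% and scaffold N50 above 10 Mb, since fragmentation breaks up runs. Otherwise, use a chromosome-level big cat or domestic cat assembly.

3. Align with BWA-MEM, mark duplicates and call jointly with GATK or bcftools. Keep autosomal, biallelic SNPs with under 10% missingness, excluding repeats and extreme depths. Get cluster access and try five animals first.

4. Verify sex and parentage, and compare data quality between dead cubs and survivors, because degraded tissue can distort heterozygosity.

5. Run bcftools roh and calculate the fraction of the autosomal genome in runs over 1 Mb, and over 5 Mb for recent inbreeding.

6. Fit a logistic mixed model with cub inbreeding, dam inbreeding, parity and birth year, plus litter and zoo as random effects. Use this for the studbook, and simplify it for the sequenced animals, allowing roughly one predictor per ten deaths.

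Check the veterinary records for competing explanations, such as infection or maternal neglect. Warn the association early that 110 genomes can reveal only a large effect, so a null result won't clear inbreeding.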